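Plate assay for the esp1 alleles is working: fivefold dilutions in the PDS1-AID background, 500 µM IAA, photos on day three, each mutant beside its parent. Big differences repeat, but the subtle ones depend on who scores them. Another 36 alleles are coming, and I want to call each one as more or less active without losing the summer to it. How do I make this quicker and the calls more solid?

I'd move the scoring to growth curves in a 96-well plate reader and keep spots for confirmation. All 36 alleles should take two or three weeks once the strains exist, and each gets a number with an error bar.

1. Pilot at 25°C with the parent, two clear mutants and two subtle ones at 0, 25, 50, 100, 250 and 500 µM IAA. Choose a dose that roughly halves the parent's growth, so there is room to see changes in both directions.

2. Calibrate the direction by giving the parent a centromeric ESP1 plasmid or empty vector. Pds1 both inhibits Esp1 and helps it function, and a degron probably leaves enough to help but too little to inhibit. If extra ESP1 worsens growth on auxin, read better growth as less active and worse growth as more active. If it rescues or does nothing, don't use that reading.

3. Freeze two independent isolates per allele in 96-well format. Disagreement between them flags suppressors or aneuploidy.

4. Dilute log-phase cultures to OD600 0.02 in 150 µl, with IAA or solvent alone. Read every 15 minutes for 24 hours, shaking at 25°C. Fill the edge wells with medium to limit evaporation.

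5. Put several parent wells and the same weak and strong reference alleles on every plate. Twelve alleles fit alongside these, so three repeats on different days take nine runs. Shuffle positions each time.

6. Divide the blank-subtracted area under the curve with IAA by that without, then normalise to the parent on that plate. The R package Growthcurver gives the areas. Report untreated growth too, since ratios can hide a sick allele.

7. Set the rule beforehand. I'd call a difference when both isolates agree on all three days and the mean lies beyond two standard deviations of parent-versus-parent comparisons. Label the rest unresolved.

Without a reader, pin one dilute spot per strain in quadruplicate, scan on days one and two, and measure intensity in Fiji. By day three, slower strains have often caught up. For the few close calls that matter, competition against a fluorescently marked parent is more sensitive.

Severe alleles may not follow the calibration, so check a few from each class by imaging for premature spindle elongation on auxin. Bulk Scc1 cleavage can miss subtle differences, and pds1Δ won't settle the direction because both classes can make it sicker.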